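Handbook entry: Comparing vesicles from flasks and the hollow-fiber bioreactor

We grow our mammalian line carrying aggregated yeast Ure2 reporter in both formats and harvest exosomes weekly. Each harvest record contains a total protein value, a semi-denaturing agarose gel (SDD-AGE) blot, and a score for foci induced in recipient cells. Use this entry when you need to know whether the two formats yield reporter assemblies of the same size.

1. Cross-link the vesicles before any detergent touches them. SDD-AGE preserves only SDS-resistant assemblies and separates small ones poorly, so matching blots can conceal very different oligomer contents. Filter traps also favor large aggregates.
2. Prepare unlysed vesicles in PBS, because Tris and other amines consume the cross-linker. Match harvests for reporter, whose share of total protein can vary severalfold.
3. Include both vesicles and lysate from cells with only soluble reporter. These vesicles can smear after cross-linking even when the lysate does not, possibly through tight packing. A smear alone therefore does not prove aggregation.
4. Add 5 µL of fresh 0.015% glutaraldehyde to 10 µL of sample, giving 0.005%, and hold at 37°C for 15 minutes. On first use, titrate to a dose that reveals oligomers while leaving the soluble lysate monomeric.
5. Stop the reaction with 1 µL of 1 M Tris-HCl, pH 8.
6. Denature in SDS sample buffer, separate on a 4–12% Bis-Tris gel, wet-transfer to PVDF, and immunoblot. Retain the gel's top, where large multimers lodge.
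7. Blot untreated aliquots to confirm equal reporter loading, and probe for a vesicle marker.
8. Process an aliquot sonicated before cross-linking, since surviving bands argue against a confinement artifact. Also cross-link donor lysates at 10 µg of total protein. They cannot replace vesicles, because lysates may agree when vesicles differ.
9. Divide each band's apparent mass by the monomer's to estimate subunit number. Compare the fractions of lane signal in monomer, discrete oligomers, and larger material over independent harvests.
10. Report patterns as relative. Incomplete linking understates size, partners can shift bands, and long polymers stay unresolved, so keep SDD-AGE for those and for confirming SDS resistance.
11. Count particles before connecting size with activity. Evidence that small oligomers seed better is thin, and one format may simply yield more vesicles.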